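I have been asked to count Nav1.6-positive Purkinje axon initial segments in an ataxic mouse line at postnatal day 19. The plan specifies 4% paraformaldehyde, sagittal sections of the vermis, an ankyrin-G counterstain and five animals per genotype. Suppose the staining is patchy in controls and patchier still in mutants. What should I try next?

Every negative in this count would mean only that an antibody had failed to show up in crosslinked material. A protein with its binding site covered looks the same as one that is gone, and whichever group has more covering looks poorer. I remember that HIV-1 capsids in cell nuclei stain weakly because a host protein coats them, and brighten once they are properly uncovered.

In my sections, fixation would probably be doing the hiding, perhaps helped by a feeble antibody. Patchy controls would be the giveaway, since nearly all their segments should be positive. Adding mice could just make a false deficit more convincing.

Such a genotype gap can close completely with glyoxal and a better antibody. It isn't known which matters more, so I would change both. I would perfuse fresh animals with PBS followed by 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, postfix overnight, and test antibodies and dilutions on controls. Ankyrin-G clutters the granule layer, so I would locate segments by their Kv1.2-positive pinceaux, after checking that the mutants have them. Until that recount, I wouldn't even write "reduced Nav1.6".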